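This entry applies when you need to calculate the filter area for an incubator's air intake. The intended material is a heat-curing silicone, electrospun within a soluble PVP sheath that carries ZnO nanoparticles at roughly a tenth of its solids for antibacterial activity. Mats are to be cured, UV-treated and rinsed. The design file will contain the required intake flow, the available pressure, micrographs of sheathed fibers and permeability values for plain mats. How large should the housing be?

An area calculated from plain mats risks being far too small. With Sylgard 184, ZnO under 50 nm and PVP spun from methanol, this recipe yields an almost impermeable film and loses much of its ZnO. Sheathed fibers show nothing amiss. With another silicone, anticipate the same problem and check for it.

Why would the air stop? Our best guess is that the passages between fibers narrow or close. Does ZnO spoil the cure? It might, though it could instead make cured fibers adhere under UV.

1. Leave particles out of the sheath. Adding them later retains more and usually spares airflow. If your materials differ from those above and changing is costly, first compare airflow through washed mats spun with and without particles.
2. Collect at 100 °C, hold there for another 24 hours, and rinse three times with 5 mL of ethanol. This cures and uncovers Sylgard 184 fibers before they meet ZnO.
3. Submerge each 6 cm mat in 9.1 mL of 0.108 mg/mL ZnO in isopropanol, and illuminate for two hours at 365 nm and 5 mW/cm². This low loading is enough for bacterial killing under UV, while high loadings make airflow less consistent.
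4. Measure airflow through several fully washed, treated mats and several plain ones at the available pressure. Replicates matter because even plain mats scatter widely.
5. Test particle capture and antibacterial activity under UV separately, since airflow establishes neither.
6. Calculate A = Q/q, where A is area in m², Q is the required flow in L/s, and q is the treated mats' airflow in L/(m²·s). Take q from the low end of their spread so that a tighter mat still supplies enough air.

Approve the housing only when its area comes from measurements on the finished material.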